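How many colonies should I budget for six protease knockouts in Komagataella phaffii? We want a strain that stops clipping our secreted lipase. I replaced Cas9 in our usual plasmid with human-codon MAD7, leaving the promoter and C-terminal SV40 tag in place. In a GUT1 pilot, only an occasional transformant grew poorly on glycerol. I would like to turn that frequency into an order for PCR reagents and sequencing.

**Best answer:** Counts like yours often arise when MAD7 inherits the SV40 nuclear localization signal (NLS) from a Cas9 plasmid. That signal serves Cas9 well, but it can cost MAD7 tenfold or more in this yeast. Budgeting now could commit you to a needlessly large screen.

First replace SV40 with one C-terminal NLS from the host's Set7 protein. Compare both signals, ideally on several human-codon genes, because signal and coding sequence interact. Keep the GUT1 guide fixed, score 40–70 random transformants per construct on glycerol, and record colony yield. Don't rely on yeast codon optimization, which can reduce both editing and yield. The evidence for Set7 is narrow, so check your winner at the protease loci with at least two guides each.

Then use each locus's disruption frequency p to calculate n = ln(0.05)/ln(1−p), rounded up, for a 95% chance of a hit. You would need 59 colonies at 5%, but five at 50%. Include sequencing to confirm frameshifts. If licensing and target sites permit, Cas9 remains the safer choice.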